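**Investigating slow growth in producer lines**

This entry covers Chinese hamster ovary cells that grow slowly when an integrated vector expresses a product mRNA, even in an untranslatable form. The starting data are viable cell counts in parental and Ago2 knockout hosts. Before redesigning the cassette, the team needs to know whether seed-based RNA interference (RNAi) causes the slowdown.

The usual approach validates the knockout with a transfected siRNA, but that siRNA can fail while expressed shRNAs remain active.

1. Integrate two seed-acting shRNAs and a scrambled control, matching vector, selection and timing, because delivery can change Ago2 dependence.
2. Verify expression and compare with scrambled within each host, since baselines differ.
3. Count persistent slow growth against RNAi only if the knockout disables both shRNAs. Otherwise, other Argonautes could still be responsible.
4. Recheck each new host, because results elsewhere are mixed.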